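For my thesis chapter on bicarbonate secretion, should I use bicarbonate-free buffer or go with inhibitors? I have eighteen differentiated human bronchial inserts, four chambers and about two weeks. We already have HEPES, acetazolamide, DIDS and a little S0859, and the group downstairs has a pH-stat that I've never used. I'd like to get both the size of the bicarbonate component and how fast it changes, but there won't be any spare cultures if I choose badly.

Use bicarbonate-free buffer as your main comparison, with acetazolamide for timing. Substitution gives the more defensible size estimate, because inhibitors are incomplete and DIDS is particularly unselective.

1. Spend two inserts on a pilot, one per buffer, and reserve four for failures.

2. Run the other twelve in three sessions, each with two per buffer, matched by donor and resistance. Rotate the chamber assignments.

3. Use 25 mM bicarbonate gassed with 5% CO2 for controls. For substitution, use 10 to 25 mM HEPES gassed with air or oxygen, matching sodium, chloride and osmolality, at pH 7.4 at 37 °C.

4. After 20 to 30 minutes, add apical amiloride (10 µM), forskolin (10 µM), basolateral bumetanide (100 µM) and bilateral acetazolamide (100 µM). Sample every second and wait for each plateau.

The difference between buffers after bumetanide estimates the bicarbonate-dependent current. For speed, report half-times for the forskolin and acetazolamide responses, remembering that these include drug access. If the reserves survive, use them for 30 µM basolateral S0859 against vehicle. Report its plateau inhibition, since S0859 can briefly raise the current first, which would distort a half-time.

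The pH-stat is better if your chapter needs actual flux, including electroneutral secretion, but with two weeks I'd only try it on the reserves, with someone from downstairs running it.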